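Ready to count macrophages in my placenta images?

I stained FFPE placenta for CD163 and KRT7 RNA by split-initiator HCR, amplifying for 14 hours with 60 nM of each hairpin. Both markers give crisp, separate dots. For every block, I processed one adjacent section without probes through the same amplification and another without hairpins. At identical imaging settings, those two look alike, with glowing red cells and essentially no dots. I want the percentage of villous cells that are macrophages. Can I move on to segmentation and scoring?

Yes, go ahead with the images you have. Long amplification at 60 nM sometimes produces target-independent signal in paraffin sections, probably because spare hairpins adhere to the tissue or polymerize unprompted. When that happens, the no-probe section shows signal that the hairpin-free section lacks, and it is worth trying 6 nM while retaining the long incubation.

Your no-probe sections had the full concentration for the full time, yet they match the hairpin-free ones in every block. The hairpins are adding no appreciable background, so restaining with less would spend tissue without fixing anything.

Exclude the autofluorescent red cells, using a dye-free channel if you acquired one. Segment the nuclei, expand their outlines, and count each marker's dots within them. Set a threshold at the upper tail of each count distribution and inspect cells on both sides of it. CD163 cells should lie in the villous stroma, KRT7 should follow the trophoblast, and few cells should carry both. Then divide your macrophage calls by all the villous cells you scored.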